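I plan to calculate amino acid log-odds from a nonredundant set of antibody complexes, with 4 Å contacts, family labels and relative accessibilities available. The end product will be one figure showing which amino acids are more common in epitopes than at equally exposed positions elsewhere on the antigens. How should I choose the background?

Best answer: Choosing controls that resemble your cases removes a contrast, so ask whether you need that contrast. A predictor scored over every residue does need it. Its summed log-odds rely heavily on surface-versus-core composition, and dropping buried residues causes a loss that a separate exposure term doesn't fully recover.

Your figure, though, asks about equally exposed positions, and involves no ranking of surface against core. Burial is simply a confounder for that question, and ordinary matching is the right treatment.

Use non-epitope residues matched to the epitopes by accessibility. Bin both sets, weight the background to the epitope distribution, add pseudocounts and take the log frequency ratios. Bootstrap over families for the error bars.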